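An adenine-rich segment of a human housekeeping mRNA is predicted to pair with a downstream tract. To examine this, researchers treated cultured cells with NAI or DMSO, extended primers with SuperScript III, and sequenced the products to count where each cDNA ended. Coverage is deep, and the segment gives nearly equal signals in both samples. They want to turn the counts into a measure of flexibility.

An adduct halts extension with some probability, so define s as stops assigned to a nucleotide divided by cDNAs reaching it. If background and adduct-induced stops are independent, then 1 − s(treated) = [1 − s(control)] × (1 − r). Reactivity is therefore

r = [s(treated) − s(control)] / [1 − s(control)].

Adenine can be underreported when TGIRT-III reads NAI adducts as mutations. These data count terminations, for which flexible adenines respond strongly, so that concern does not apply. Normalize r across all bases together and treat the quiet segment as support for pairing.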